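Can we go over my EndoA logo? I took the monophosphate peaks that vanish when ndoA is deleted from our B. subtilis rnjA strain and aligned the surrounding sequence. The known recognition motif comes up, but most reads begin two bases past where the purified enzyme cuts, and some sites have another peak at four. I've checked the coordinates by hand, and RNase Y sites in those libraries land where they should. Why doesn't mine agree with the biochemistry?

Your logo and the biochemistry are probably both right, and you're seeing ends that were trimmed after EndoA cut. EndoA is a MazF-family enzyme that leaves a 5′ hydroxyl, which can't ligate in a monophosphate library. In B. subtilis lacking J1, an unidentified activity removes two nucleotides from these ends and exposes a ligatable monophosphate. Calling the first base after the cut +1, you therefore get little at +1 and a peak at +3. RNase Y leaves a monophosphate directly, so its sites land correctly.

Trimming can repeat, so your second peak, at +5, probably comes from the same cut. Try sorting sites by the base at +6. G tends to go with only the two-base shift, a pyrimidine with two and four, and A with additional longer shifts, although fragment stability may contribute to that pattern.

The quickest test is to split the same RNA and ligate with and without T4 polynucleotide kinase and ATP, using about 10 units and 1 mM ATP for 30 minutes at 37 °C. Include a 5′ hydroxyl spike-in and the ndoA deletion. A peak appearing at the biochemical site after kinase treatment would confirm the primary cut. Also digest an in vitro transcript with purified EndoA and carry it through both preparations. It should give only the expected end, and only with kinase. If it gives +3, look at your library preparation.

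If kinase reveals nothing in cellular RNA, trimming may simply be fast. Look then at the upstream fragment's 3′ end, ideally in a strain short of 3′ exonucleases, after opening and removing its cyclic phosphate with kinase without ATP. An end at the canonical site would put the missing bases on the downstream fragment. Primer extension on two strong sites gives you a ligation-independent check too.

If you want to find the trimmer, I wouldn't start with rnjB, since the same shift at the glmS ribozyme's hydroxyl end doesn't need J2, RNase Y, RNase III, YlbF or RppH. Try other nucleases in the rnjA background, looking for loss of +3 and +5 while the hydroxyl end persists. Meanwhile, align the logo on the motif and label the peaks as EndoA-dependent ends rather than cleavage sites.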